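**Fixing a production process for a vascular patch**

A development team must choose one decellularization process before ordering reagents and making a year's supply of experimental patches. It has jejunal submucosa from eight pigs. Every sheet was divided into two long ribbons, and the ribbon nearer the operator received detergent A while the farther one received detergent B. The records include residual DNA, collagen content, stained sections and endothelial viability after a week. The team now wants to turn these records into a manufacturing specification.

A specification needs a valid ranking, which these records cannot supply, even provisionally. Porcine jejunal submucosa contains a smooth region alongside a wrinkled one, and long ribbons may separate them. After a week, endothelial viability can be around forty percentage points higher on smooth tissue. An inferior detergent can therefore win by receiving the better ribbon. Similar DNA, collagen and histology do not exclude this, and more pigs cut the same way repeat the bias.

Examine any offcuts or photographs, then repeat the comparison as follows.

1. Remove the serosa, identify both regions by appearance, and photograph them. Do not rely on position relative to the mesentery.
2. Cut along their boundary. Record native DNA and thickness to support the labels, expecting wrinkled tissue to be thicker.
3. Randomly allocate pieces of each region from every pig to both detergents. This step matters most, because it separates detergent from material. If sheets must stay whole, cut across the gut and sample the regions separately afterward.
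4. Culture seeded cells for at least seven days, since first-day rankings can reverse.
5. Calculate A minus B for each pig within each region. Report each region's mean difference ± t × s/√n, where s is the standard deviation of the differences, n is the number of pigs, and t is the 95% critical value for n − 1 degrees of freedom. Pool regions only if their differences agree.
6. Measure mechanics by region and direction, because a detergent may stiffen only one region.
7. Compare regions under the same detergent, and confirm that the detergent ranking holds across pigs and agrees with cell spreading or tube formation.

The specification should name both the detergent and the tissue region. Smooth tissue with Tergitol 15-S-9 is a reasonable starting candidate, but the evidence is narrow and does not cover implantation. Measure the regional gap locally instead of subtracting an assumed value from the old records.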